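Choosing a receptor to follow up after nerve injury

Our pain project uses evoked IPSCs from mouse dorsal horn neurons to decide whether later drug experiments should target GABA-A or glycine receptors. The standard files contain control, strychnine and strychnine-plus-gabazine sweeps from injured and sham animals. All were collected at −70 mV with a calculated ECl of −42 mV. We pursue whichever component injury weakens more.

The holding potential is only 28 mV below calculated ECl. Synaptic reversals can shift about that far negative, with GABA and glycine 10–15 mV apart, so a loss of driving force could send us after the wrong receptor.

1. Treat the existing files as current fractions only, because one voltage cannot separate conductance from driving force.
2. Record new cells from −105 to +15 mV in all three conditions. This matters most, since reversals vary between cells.
3. Subtract baselines and keep the stimulus and averaging window fixed, because the components differ in time course.
4. Correct voltages for junction potential and series resistance, since blocking current changes the voltage error.
5. Fit splines to allow for rectification. Assign the strychnine-resistant curve to GABA, provided gabazine eliminates it, and the control-minus-strychnine curve to glycine.
6. Choose the target by comparing slopes at −60 mV between groups, because these estimate conductance without an assumed reversal.
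7. Tabulate both zero crossings per cell. Reports of unequal reversals conflict, so we must check our own tissue.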